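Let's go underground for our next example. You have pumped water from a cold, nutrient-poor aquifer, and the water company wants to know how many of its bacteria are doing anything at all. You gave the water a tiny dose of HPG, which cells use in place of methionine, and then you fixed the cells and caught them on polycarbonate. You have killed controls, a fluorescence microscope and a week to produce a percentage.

Now, a starving cell makes little protein, and routine staining can easily make it look dead. You have to raise its signal and darken its surroundings.

You raise the signal with picolyl azide, which holds the copper catalyst close to the reaction. Use 5–10 µM in fresh click mixture for half an hour, in darkness at room temperature, then wash three times and dry. With ordinary azide, you could lose about half your positives, and doubling the dose won't bring them back.

You darken the surroundings in two ways. First, click the bare filter, because agarose applied beforehand roughly doubles background, possibly by holding dye. If you need agarose for probing, add it afterwards. Second, lay the filter cells down on a slide coated with 3% gelatine, let it dry, and peel. Glass gives you around a third of the membrane's background.

Then count cells showing both DAPI and HPG, keeping killed-control positives below 2%. This advice rests on limited seawater work, so for groundwater, compare counts before and after transfer and inspect the peeled filter.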